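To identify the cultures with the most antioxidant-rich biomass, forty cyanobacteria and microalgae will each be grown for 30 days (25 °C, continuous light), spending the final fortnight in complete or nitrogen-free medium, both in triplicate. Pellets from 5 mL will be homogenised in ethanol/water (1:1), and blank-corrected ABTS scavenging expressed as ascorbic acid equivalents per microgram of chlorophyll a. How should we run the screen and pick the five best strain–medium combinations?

The aim is antioxidant content per unit biomass, so chlorophyll a works as a denominator only if its share of biomass is fairly constant. As a rough estimate, it makes up 0.5–2% of dry weight across nitrogen-replete strains. A fortnight without nitrogen under continuous light can lower that five- to tenfold as pigment is degraded and starch or lipid accumulates, while nitrogen-fixing cyanobacteria may stay green.

Consider a culture with 10 µg of ascorbic acid equivalents and 15 µg of chlorophyll per milligram, which scores 0.67. If starvation halves its antioxidants and cuts chlorophyll to 1.5 µg, it scores 3.3, appearing five times better despite being half as rich. Real responses to starvation are plausibly two- or threefold, so the denominator can readily dominate the ranking.

Dry weight avoids this, but 5 mL at roughly 0.5–2 g/L contains only 2.5–10 mg, and starved cultures may yield less. A weighing or salt error of 0.3 mg then matters, so a larger parallel sample is needed.

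The radical can also run out. ABTS at an absorbance of 0.7 is about 47 µM, which roughly 4 µg/mL of ascorbic acid exhausts. A 5 mg pellet of the example biomass extracted in 1 mL gives 50 µg/mL, enough to saturate the assay at a tenfold dilution and make the best extracts tie. Further dilution solves this.

As written, the screen would mostly select bleached, nitrogen-starved cultures. Keep the growth design, but at harvest measure washed dry weight on a parallel 20–50 mL sample from each flask. Extract at similar biomass-to-solvent ratios, and read ABTS at a fixed time using dilutions that give about 20–80% scavenging. Pick the five combinations with the highest mean ascorbic acid equivalents per gram of dry weight, reporting yield per litre alongside and using chlorophyll only to describe physiological state.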